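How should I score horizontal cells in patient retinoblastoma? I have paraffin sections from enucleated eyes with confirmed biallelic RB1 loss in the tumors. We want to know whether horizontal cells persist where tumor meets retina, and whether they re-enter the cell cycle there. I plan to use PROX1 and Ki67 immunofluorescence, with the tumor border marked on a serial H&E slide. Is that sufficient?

You also need a cone-lineage marker on the fluorescence slide itself. Human retinoblastoma cells resemble cone precursors and may express PROX1, so infiltrating tumor could pass for dividing horizontal cells. The H&E border cannot identify individual cells, and adding ONECUT1 is an uncertain safeguard because the tumor can transcribe that too.

Combine DAPI, PROX1, Ki67 and a marker such as CRX. First confirm that it labels your tumors and spares horizontal cells in uninvolved retina. Inspect each nucleus through a z-stack, counting PROX1-positive, CRX-negative cells as candidates and double positives as cone-like.

Your cycling fraction is Ki67-positive candidates divided by all candidates. Report counts alongside it, and check cycling candidates for progenitor identity in a further panel with VSX2.

The staining evidence comes from organoids, with support from patient tumor transcripts, and the exclusion has not been benchmarked. Measure contamination yourself as double positives divided by all PROX1-positive cells, and see whether LHX1 does better. Do not assume this explanation in mouse tumors, where interneurons themselves can proliferate.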